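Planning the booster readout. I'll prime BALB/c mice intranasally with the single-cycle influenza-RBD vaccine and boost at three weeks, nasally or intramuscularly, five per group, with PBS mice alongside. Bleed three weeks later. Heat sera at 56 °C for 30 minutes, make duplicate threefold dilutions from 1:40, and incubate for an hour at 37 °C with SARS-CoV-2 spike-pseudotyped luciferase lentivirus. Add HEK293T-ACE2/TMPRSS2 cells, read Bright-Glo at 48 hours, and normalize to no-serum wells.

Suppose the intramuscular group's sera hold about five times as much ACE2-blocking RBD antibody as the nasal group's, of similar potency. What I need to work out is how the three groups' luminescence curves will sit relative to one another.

The signal can be traced from antibody in blood to luciferase in cells. RBD-specific IgG stays in serum after clotting and survives 56 °C for 30 minutes, while complement is inactivated. Secretory IgA induced by nasal boosting stays largely in the airway, so this assay omits it, but the stated fivefold difference already refers to serum. During the hour at 37 °C, antibody binds spike, and fewer particles subsequently enter through ACE2. Luminescence at 48 hours reports the entry that remains.

Ordinary mouse serum components could also lower entry or affect the cells. However, serum is at most 2.5% and falls threefold at each step. To obscure the comparison, nonspecific inhibition would have to persist through several dilutions, whereas any such effect is likely to be modest and confined to the first one or two. The PBS sera reveal it directly, even though normalization uses no-serum wells.

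Responses to the influenza carrier are not covered by the PBS group, but they have little to act on. Antibodies against haemagglutinin, neuraminidase or nucleoprotein find no such targets on a spike-pseudotyped lentivirus. Vaccine-induced interferon should have subsided three weeks after boosting, and T cells are left behind with the clot. Neither route is likely to rival spike-specific neutralization.

Plotted against increasing serum dilution, the PBS curve should therefore stay near 100% of the no-serum signal, perhaps with a small deviation at 1:40. Both vaccinated groups should give rising sigmoidal curves, with the intramuscular curve lowest and the nasal curve between it and PBS. The intramuscular curve should be roughly parallel to the nasal one and shifted toward about fivefold greater dilution, which is 0.7 log units or about one and a half threefold steps. Its 50% neutralization titre should be about five times higher. The two may overlap near the floor in concentrated serum and will converge near 100% at high dilution.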